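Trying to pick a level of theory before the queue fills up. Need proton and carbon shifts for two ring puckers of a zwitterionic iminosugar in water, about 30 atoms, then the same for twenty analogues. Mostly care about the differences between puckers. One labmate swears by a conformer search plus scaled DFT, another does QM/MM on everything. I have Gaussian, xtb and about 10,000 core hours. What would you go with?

I'd use the conformer search plus scaled DFT. Much of the systematic error cancels between puckers, and well-sampled QM/MM on 21 compounds could exhaust your allocation.

Search with GFN2-xTB and ALPB water, using CREST if you can install it, starting from both puckers and keeping conformers within about 6 kcal/mol. Rerank with DFT single points, then optimise roughly ten per pucker at B3LYP-D3(BJ)/6-31+G(d,p) with SMD water and check frequencies. Keep solvent on throughout and confirm that the proton stays on nitrogen, since zwitterions often collapse in the gas phase.

Calculate GIAO shieldings at mPW1PW91/6-311+G(2d,p), also in water, and Boltzmann average within each pucker. Scale against assigned shifts of related compounds in water. The intercept cancels in your differences. At roughly 5 to 10 core hours per conformer, expect 2,000 to 4,000 in total, but time the parent first.

The main weakness is that continuum solvent overfavours internal hydrogen bonds. Check the parent's calculated ring proton couplings against experiment, at a pH where it is zwitterionic. These often distinguish puckers better than shifts do. Treat differences below about 0.1 ppm for protons or 1 ppm for carbon cautiously.

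Save QM/MM for compounds that fail that check or whose results hinge on one internal hydrogen bond, using about 100 explicitly solvated snapshots per pucker with the nearest waters treated quantum mechanically. With only a handful, scatter from the frozen water arrangements can hide the pucker difference. How much this matters varies by system, so check that both halves of your snapshots give the same difference.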